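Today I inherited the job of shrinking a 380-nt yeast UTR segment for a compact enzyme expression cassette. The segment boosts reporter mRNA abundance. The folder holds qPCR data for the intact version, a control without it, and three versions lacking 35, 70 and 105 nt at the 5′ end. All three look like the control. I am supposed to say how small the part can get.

I am tempted to declare the 5′ end necessary, but what have these cuts left behind? If they all break into one optional domain, its leftover strand might pair with the core and disable it. Three failures could have one cause, and more replicates would never reveal it. I need to cut deeper.

I will start with a structure prediction and choose endpoints that remove whole domains. Landing in an unpaired stretch is no guarantee. I want several cuts 5–10 nt apart just past each domain's inner edge, spread across the segment. If the fold is uncertain, I will step every 20–25 nt.

My score will be (construct − no element)/(full length − no element), with the cutoff drawn from control variability. The shortest construct that passes repeatedly gives my provisional boundary, preferably with passing neighbors. Longer failures do not overrule it, because a working construct shows that what it lacks is unnecessary in that setting. I can stop when further cuts, including the next complete domain, stay inactive.

After treating the 3′ end the same way, I must combine the trims, since either end might be covering for the other. I will also inhibit the relevant decay pathway. Unprotected RNA should rise, while RNA protected by my fragment should stay about level.

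Only then will I mutate the core. I will compare internal deletions with equal-length scrambles and with versions whose length is restored at either end. Rescue would suggest a need for length or spacing.

Finally, I will test both the core and the full segment at the new cassette position, keeping flanking sequence for the move because a bare core may not travel well.

I should promise nothing yet. Support for recovery is limited, and junctions or spacing could explain it as well as misfolding. If activity never returns, the 5′ end stays.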